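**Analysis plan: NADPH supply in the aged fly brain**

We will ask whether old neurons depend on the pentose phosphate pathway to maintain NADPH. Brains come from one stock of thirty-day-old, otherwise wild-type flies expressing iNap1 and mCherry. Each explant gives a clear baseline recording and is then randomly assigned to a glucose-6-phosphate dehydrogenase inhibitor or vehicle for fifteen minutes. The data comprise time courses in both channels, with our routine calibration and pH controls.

Most analysts would first compare the change in sensor ratio between inhibitor and vehicle, and that is the right analysis here. It becomes unsafe when antioxidant metabolism has been impaired for days or weeks, because one group may lose working sensor faster than the other. These brains share a genotype and history, and their treatment differs for only fifteen minutes. Any fading with age preceded randomization and is already reflected in each baseline.

We will subtract background and calculate R as iNap1 fluorescence excited at 405 nm divided by mCherry fluorescence. Each trace will be divided by its own mean baseline R. The primary outcome will be the mean normalized ratio over the final three minutes, with one value per brain. We will compare groups using Welch's t-test and report the difference with its 95% confidence interval.

Subject to the routine controls, a larger fall with inhibitor will be read as a decrease in NADPH. This question requires no additional age series or tissue damage staining.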